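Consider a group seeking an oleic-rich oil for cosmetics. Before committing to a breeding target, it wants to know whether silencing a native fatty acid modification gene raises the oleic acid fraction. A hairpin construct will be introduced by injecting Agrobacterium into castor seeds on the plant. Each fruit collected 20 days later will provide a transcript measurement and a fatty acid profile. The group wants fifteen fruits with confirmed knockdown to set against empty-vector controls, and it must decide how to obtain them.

A harvested seed contains an amount of oil A made before the construct acted and an amount B made afterward. If silencing shifts the oleic fraction of new oil by d, the observed shift is approximately d × B ÷ (A + B). Taken alone, this argues for the earliest possible injection.

However, a profile exists only if the seed reaches harvest. With N fruits injected, a surviving fraction s, and a fraction e of survivors showing knockdown, the usable number is n = N × s × e.

For injections 20–30 days after pollination, s is close to zero by harvest, so no practical N is sufficient. Around day 50, s is higher, but B is small because synthesis is winding down. Around day 40, synthesis is fastest and s is workable. This is therefore the age to choose, although 50–60% of fruits should still be expected to abort with dilute, vented injections.

Rearranging gives N = n ÷ (s × e). With s = 0.4 and an assumed e = 0.75, fifteen usable fruits require 50 injections of separate fruits. The procedure follows.

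1. Label flowers at pollination, allowing as many for the control as for the hairpin.
2. Near day 40, dissect extras to verify clearly formed endosperm that is storing oil and has not started to dry.
3. Culture Agrobacterium to an optical density of 0.2. Pellet it and restore the original volume with MS medium, including 30 g/L sucrose and 100 µM acetosyringone.
4. Insert a 0.33 mm needle through the attached fruit into the endosperm, open a second hole in the seed to let pressure out, and infiltrate about 300 µL.
5. Track abortion, harvest after 20 days, and confirm knockdown. Compare both composition and survival with controls treated at the same age, because differing s can bias the observed shift.

The recipe is not a demonstrated optimum, and the dependence of s on age is only sparsely documented. To check it locally, inject at 35, 40 and 45 days, measure s and e after the entire 20 days, and use the earliest age yielding an adequate n.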